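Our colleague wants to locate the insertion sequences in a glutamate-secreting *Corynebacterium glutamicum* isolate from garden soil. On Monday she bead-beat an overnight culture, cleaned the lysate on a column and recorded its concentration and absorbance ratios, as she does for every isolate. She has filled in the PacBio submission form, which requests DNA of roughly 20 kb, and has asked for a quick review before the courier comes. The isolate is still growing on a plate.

The sample should wait until it has been sized. Concentration and purity say nothing about length, and mechanical disruption of this species can leave pieces of only 2–8 kb. If a gel shows that, she should extract again. Detergent alone is a poor fallback, as the envelope can resist it through prolonged incubation.

I recommend a mixed-detergent lysis containing Zymolyase. The product is sold for digesting yeast glucan, which her isolate does not make, but it carries protease alongside the glucanase. The combination can free DNA of about 20 kb without beads, lysozyme or proteinase K.

She should collect a saturated 25 ml overnight LB culture at 4,000 × g for 5 minutes. The pellet goes into 2 ml of buffer containing 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A, plus 30 units of Zymolyase 100T (0.3 mg at 100 units/mg).

Both incubations should be kept. The first, at 50°C for 30 minutes, is intended to encourage proteolysis. The second is at 37°C for 3 hours, with a gentle mix from time to time, and should leave the liquid visibly thickened. Phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation follow, with all mixing by inversion and all transfers through wide-bore tips.

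I would approve submission once fluorometry shows enough material and a pulsed-field or low-percentage gel shows the requested size. If the DNA trails below 10 kb, she should suspect rough handling or degradation. If the lysate stays thin and yields little, she should suspect incomplete lysis. Even a good gel does not promise equally long reads.

This recipe rests on a single isolate, and the contribution of each ingredient, including the protease, remains untested. She should therefore follow it in full and process a matching pellet without Zymolyase to see what the enzyme adds.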